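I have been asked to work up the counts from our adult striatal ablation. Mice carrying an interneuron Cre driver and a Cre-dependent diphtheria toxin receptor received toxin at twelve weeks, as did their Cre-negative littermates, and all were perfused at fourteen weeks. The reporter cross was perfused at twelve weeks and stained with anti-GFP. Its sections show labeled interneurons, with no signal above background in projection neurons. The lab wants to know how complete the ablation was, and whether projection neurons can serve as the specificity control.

Can I trust this map to say which cells were vulnerable? It would mislead me if it came only from the endpoint, especially in a developing brain. Fluorescence can fade even though recombination is permanent, so cells that look negative later may have carried enough receptor to die. But these reporter mice were collected at twelve weeks, the age of injection, and projection neurons were not even faintly labeled. I already have the right map. I will use projection neurons as the specificity control, count both populations in matched fields, and report 100 × ablated count / Cre-negative count.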